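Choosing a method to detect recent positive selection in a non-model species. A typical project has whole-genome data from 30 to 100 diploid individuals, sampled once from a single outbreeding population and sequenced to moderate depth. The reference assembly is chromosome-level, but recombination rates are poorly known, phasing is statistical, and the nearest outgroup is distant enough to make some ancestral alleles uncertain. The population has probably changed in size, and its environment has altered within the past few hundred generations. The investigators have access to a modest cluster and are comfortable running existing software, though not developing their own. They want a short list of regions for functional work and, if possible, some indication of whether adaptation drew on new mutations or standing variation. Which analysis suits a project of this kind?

I would use diploS/HIC in unphased mode. It tolerates uncertain phasing and ancestral states, and distinguishes hard sweeps, soft sweeps, their flanks and neutral regions.

Estimate population history with SMC++, adding GONE for recent changes. Simulate about 2,000 examples per class across broad recombination and selection ranges, and apply your real accessibility mask. Include recent and incomplete sweeps (final frequencies 0.2 to 0.99) in both sweep and linked classes, or unfinished hard sweeps may be mistaken for flanks, which they resemble. This may not hold everywhere, so check recall on simulated partial sweeps. Test false positive rates under alternative demographies.

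Because such recent sweeps may be unfinished, also run G123 or nSL, and shortlist 10 to 20 regions, favouring agreement but keeping strong peaks labelled linked. Rely on those scans if the simulations cannot reproduce your genome-wide statistics.

Treat hard versus soft calls as suggestive, since soft sweeps can reflect recurrent mutation and standing variants can produce hard sweeps.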